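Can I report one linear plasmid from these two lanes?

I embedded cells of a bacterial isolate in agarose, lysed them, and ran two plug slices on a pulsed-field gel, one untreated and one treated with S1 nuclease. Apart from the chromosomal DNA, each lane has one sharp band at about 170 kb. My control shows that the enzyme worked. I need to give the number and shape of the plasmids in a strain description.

Best answer: You can report at least one, possibly linear. A similarly sized circle could stay in the untreated well, then land on your band once S1 opens it.

Sequence the isolate, design a unique probe for each candidate replicon, and blot both lanes, wells included. A retained circle's signal moves from well to band after S1, while the visible plasmid's probe marks both bands.

Some circles also band untreated, so test shape by cutting once, far from any putative ends. A circle gives one full-length fragment, and a linear plasmid gives two shorter ones.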